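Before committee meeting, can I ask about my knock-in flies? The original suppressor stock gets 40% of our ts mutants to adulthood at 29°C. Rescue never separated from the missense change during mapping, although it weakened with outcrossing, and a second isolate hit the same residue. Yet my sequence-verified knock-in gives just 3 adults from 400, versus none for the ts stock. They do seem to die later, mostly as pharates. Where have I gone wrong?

Probably nowhere. Two hits at one residue, cosegregation and later death suggest a real suppressor, while weakening on outcrossing points to helpful modifiers in the original stock. Without them, your flies may fall just short of surviving at 29°C. Three adults alone don't establish rescue, so I would do the following.

1. Score pupariation, pharates and eclosion from counted larvae at 27, 28, 28.5 and 29°C, comparing all three stocks. Partial rescue should be clearer when slightly cooler, around where the ts stock first yields a few adults.
2. Check that suppressor dosage and maternal genotype match the original, and remove any editing marker, which could reduce expression.
3. Cross the original stock's other chromosomes into the knock-in to locate modifiers. If none helps, revert the residue in the original to test necessity.

Tell the committee that the change appears to delay lethality, with full rescue probably depending on background.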